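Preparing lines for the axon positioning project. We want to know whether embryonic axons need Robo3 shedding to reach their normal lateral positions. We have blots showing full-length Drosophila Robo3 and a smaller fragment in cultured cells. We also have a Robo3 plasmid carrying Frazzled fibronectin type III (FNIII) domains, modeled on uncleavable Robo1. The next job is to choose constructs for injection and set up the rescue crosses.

Hold the injection order. In cultured cells, this swap leaves Robo3 cleavage intact and removes detectable binding to RPTP69d, which raises Robo3 surface levels. Poor rescue could therefore be wrongly blamed on lost shedding.

1. Map the cut, because its position is unknown. Tag both ends differently, blot lysate and medium, and compare deglycosylated fragments with truncation standards.
2. Make several small changes there, sparing native FNIII domains where possible to limit disruption.
3. At matched expression, calculate fragment / (fragment + full-length) from the cytoplasmic tag. Require a clear drop from wild type and less ectodomain in the medium, since together these indicate resistance.
4. Confirm co-immunoprecipitation with RPTP69d and Slit, because losing either confounds rescue. The existing chimera is your RPTP69d negative control.
5. Divide surface-biotinylated receptor by input, with and without added RPTP69d. Require the wild-type increase, since merely reaching the surface does not demonstrate regulation.
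6. Inject only candidates passing every check, then retest cleavage in neural tissue, where processing may differ.

This redesign is a proposal, and the warning rests on one chimera in culture.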